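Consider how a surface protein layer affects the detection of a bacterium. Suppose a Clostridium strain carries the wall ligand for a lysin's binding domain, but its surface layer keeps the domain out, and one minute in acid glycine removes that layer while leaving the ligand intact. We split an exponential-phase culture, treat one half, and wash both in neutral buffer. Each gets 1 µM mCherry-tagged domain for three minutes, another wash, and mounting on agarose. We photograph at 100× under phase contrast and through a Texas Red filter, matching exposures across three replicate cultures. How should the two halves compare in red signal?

A misleading result would most plausibly be red signal that did not come from bound probe. Both halves receive the mCherry fusion, so comparing them cannot by itself identify the cells' own fluorescence. To change the conclusion, however, that fluorescence would have to rival a wall coated with mCherry, and either swamp the difference or rise sharply after one minute in acid. Bacterial autofluorescence is generally weak through a Texas Red filter, and both halves come from the same culture. It should contribute a small, shared, diffuse background, readily distinguished from a labelled cell outline.

The opposite failure would be a treated half that stayed dark despite successful stripping. Acid can quench mCherry or weaken binding, but the cells are washed in neutral buffer before they meet the probe. The ligand is stipulated to survive, and the few minutes of handling allow little time to rebuild a surface layer, particularly without nutrients. Nor does the organism's anaerobic growth prevent fluorescence, since the probe is supplied as an already matured protein.

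The remaining possibility is that labelling is too brief or washes away. Lysin binding domains typically bind quickly and tightly, often with nanomolar affinity, so three minutes at 1 µM should be ample for an exposed wall, and a single wash should leave most of the signal in place.

The acid-treated half should therefore be clearly brighter, with red fluorescence outlining most of the cells seen under phase contrast. The untreated half should be near background, perhaps with occasional staining at poles, septa or damaged cells where the layer has gaps. The difference reflects access to a ligand that both halves carry, so the untreated cells would be a false negative for detection.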